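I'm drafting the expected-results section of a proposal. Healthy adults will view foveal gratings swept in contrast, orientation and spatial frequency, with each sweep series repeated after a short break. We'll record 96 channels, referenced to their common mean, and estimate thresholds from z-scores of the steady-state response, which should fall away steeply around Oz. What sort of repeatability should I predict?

That steep fall-off bears on the answer. Where a signal changes quickly across space and interference changes slowly, a difference between close sensors retains a useful share of the signal while much of the interference drops out. A mean over the whole array gives up that opportunity.

Your interference is ongoing activity common to the occipital electrodes, and the 96-channel mean will leave most of it standing. Expect handsome amplitudes, but weak steps that pass in one repetition and fail in the next, with some sweeps yielding no estimate. You could take that for a limit of the technique when part of it comes from the analysis.

Referencing to Oz and its nearest neighbours approximates a Laplacian. Amplitudes shrink, but z-scores can rise and contrast and orientation thresholds can become more repeatable. With that reference, within-session intraclass correlations of roughly 0.5 to 0.8 are a reasonable planning range. A reliability benefit isn't established for spatial frequency or across days, so promise neither.

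In the proposal, say that you'll repair bad channels, check that the average-referenced peak is compact, and subtract the mean of Oz, O1, O2, POz and Iz throughout. Commit to reporting ICC(3,1) under both references, separately for each sweep type, and predict an advantage for the cluster in contrast and orientation.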